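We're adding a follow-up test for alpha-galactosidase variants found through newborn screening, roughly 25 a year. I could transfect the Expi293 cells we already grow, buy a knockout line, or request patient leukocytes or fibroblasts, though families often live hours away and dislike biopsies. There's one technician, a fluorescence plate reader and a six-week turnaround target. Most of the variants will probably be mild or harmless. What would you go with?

I'd buy a GLA knockout HEK293 line and transfect each variant, since endogenous activity in Expi293 blurs residual activity. Your Expi293 cells would do meanwhile, with empty-vector subtraction.

Order sequence-verified constructs as cases arrive. Assay lysates at 48 to 72 hours with 4-methylumbelliferyl alpha-galactoside at pH 4.6, reading at about 365/450 nm. Run three independent transfections with a transfection control, wild type, empty vector and known classic, later-onset and benign variants. Keep expression modest, because overexpression can flatter mild variants. Either line might also fold them better than patient cells do, so check that your later-onset controls read low, and confirm normal results in blood before calling a variant harmless.

For low or borderline results too, get leukocyte activity and plasma lyso-Gb3 from blood drawn locally and shipped overnight, and do this for every boy not already tested. Normal activity doesn't exclude disease in girls, so testing a male relative carrying the variant helps. Skip the biopsies.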